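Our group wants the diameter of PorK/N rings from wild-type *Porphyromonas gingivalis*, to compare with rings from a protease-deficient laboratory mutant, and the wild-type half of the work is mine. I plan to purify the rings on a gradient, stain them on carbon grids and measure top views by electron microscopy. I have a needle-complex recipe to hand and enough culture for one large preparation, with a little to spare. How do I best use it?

I should not stake the culture on that recipe. It applies lysozyme before lysis, and in a mutant without gingipains and anionic lipopolysaccharide it leaves rings heavily outnumbered by OmpA-like proteins. Digesting the extracted pellet makes rings dominant in that mutant. It also recovers rings from a wild type, with LDAO replacing dodecyl maltoside, although a gain in purity has not been shown there. My spare cells will go to a pilot.

1. I will lyse them for 45 min on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, protease inhibitors and Benzonase, trying LDAO at 1% as a starting concentration.
2. I will clear the lysate (10,000 × g, 25 min) and pellet the supernatant (142,000 × g, 40 min), saving a sample of the pellet.
3. I will resuspend the rest in 50 mM Tris pH 7.5, 500 mM NaCl, 5 mM EDTA, detergent and inhibitors, and digest with 0.5 mg/mL lysozyme (37 °C, 15 min).
4. I will repeat the high-speed spin, keeping pellet and supernatant.
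5. I will load equal proportions of both pellets and that supernatant on one gel, following PorK and PorN by immunoblot or mass spectrometry because OmpA-like bands run close to them.

I want to see contaminants move into the supernatant while PorK and PorN stay pelleted and full-length. If contaminants persist, I can try longer digestion or another detergent. If the target is lost or clipped, a cooler incubation or gentler buffer is worth a try.

Once the pilot passes, I will process the main culture, resuspend in 10 mM Tris, 500 mM NaCl, 5 mM EDTA and detergent, and band in 30% w/v CsCl (214,200 × g, 17 h). I will dilute the fractions in that buffer with half the detergent, pellet them (543,200 × g, 30 min) and make my grids.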